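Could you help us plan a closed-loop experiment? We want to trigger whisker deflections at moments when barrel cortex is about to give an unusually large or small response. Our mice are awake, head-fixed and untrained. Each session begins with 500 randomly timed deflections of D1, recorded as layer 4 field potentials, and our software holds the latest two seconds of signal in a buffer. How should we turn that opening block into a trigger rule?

Most people would trigger on the current voltage and the ratio of 1–5 Hz to 1–50 Hz power. That band comes from anesthetized cortex. In awake mice it can forfeit roughly a third of the predictable variance, so your large and small groups would overlap more than necessary.

Calibrate the band in every session before setting thresholds. Withhold 150 trials. On the other 350, predict the early response's two principal component weights from voltage level and the ratio, using five-fold cross-validation to compare numerators. Try a few lower edges from 1 Hz, and take the upper edge from 5 Hz all the way to 40 Hz or beyond. Define level as the latest 10 ms mean minus the mean from 1000 to 200 ms earlier, and filter causally. If there is no time to search, begin with 1–27 Hz.

Check the winner against 1–5 Hz on the withheld trials, freeze the model, and trigger on its highest and lowest predictions. Most variation will remain unexplained, and the benefit in closed loop is unproven, so interleave randomly timed deflections to measure the separation you achieve.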